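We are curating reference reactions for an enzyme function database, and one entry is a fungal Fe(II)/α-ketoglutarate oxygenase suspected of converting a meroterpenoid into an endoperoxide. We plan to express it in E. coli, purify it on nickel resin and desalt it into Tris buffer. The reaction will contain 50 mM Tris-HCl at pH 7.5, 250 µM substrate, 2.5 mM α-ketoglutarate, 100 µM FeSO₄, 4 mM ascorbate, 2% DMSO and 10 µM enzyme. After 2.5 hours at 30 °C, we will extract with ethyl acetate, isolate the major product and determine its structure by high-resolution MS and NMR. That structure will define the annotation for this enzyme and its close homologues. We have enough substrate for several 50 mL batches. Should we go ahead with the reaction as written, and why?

Will this mixture support turnover? I expect so. The cosubstrate is in excess, desalting removes imidazole, and the pH and 2% DMSO are mild. Oxygen could run low in 50 mL, but shaking in a roomy flask should supply it.

Could an E. coli contaminant make the product? I think a selective transformation of this complex substrate is unlikely after nickel purification.

What happens to an endoperoxide once the enzyme releases it? With 100 µM iron and 10 µM enzyme, at least 100 − 10 = 90 µM iron lies outside the active sites. Ferrous iron can cleave peroxide bonds to alkoxyl radicals, which rearrange, fragment or become reduced. The 4 mM ascorbate can regenerate ferrous iron, and the exposure lasts up to 2.5 hours. Some endoperoxides would survive, but I cannot assume this one will.

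Wouldn't MS and NMR expose that? They would correctly identify whatever I isolated, without showing who made it. A rearranged product could even have the same formula as the endoperoxide. A no-enzyme control would also mislead me, because without enzyme there would be no peroxide to decompose. I could thus assign iron chemistry to a whole group of homologues.

Is the excess iron necessary? Probably not, as roughly one equivalent should load the enzyme, and I can accept slower conversion for a more trustworthy product.

So would I run it as written? No. I would first run a small LC-MS time course, from about one minute to 2.5 hours, comparing the original mixture with one containing 10 µM iron and much less ascorbate, extracting each sample immediately. I would then scale up the conditions that preserve the earliest product. Before annotating, I would expose that purified product to iron and ascorbate without enzyme, to see whether it yields the later compounds.

I expect the shorter, low-iron reaction to preserve any endoperoxide better. I am fairly confident of that, but unsure whether breakdown would dominate the original mixture.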